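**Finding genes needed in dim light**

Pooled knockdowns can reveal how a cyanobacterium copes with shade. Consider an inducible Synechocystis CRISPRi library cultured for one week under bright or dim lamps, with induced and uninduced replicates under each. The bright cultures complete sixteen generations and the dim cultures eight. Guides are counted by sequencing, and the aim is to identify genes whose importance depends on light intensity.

A quick per-generation ranking may mislabel housekeeping genes as shade genes. Any guide that plateaus at the same depth under both lamps appears twice as harmful when divided by eight instead of sixteen.

Plot bright against dim log2 fold changes. Unless they follow a straight line of slope two, align the samples before testing.

Working in counts per million for well-covered guides, let b be the condition's uninduced mean, x the induced abundance and m the culture's generations. Each strain's doublings are n = m + log2((x + 0.5)/b). Pass one matrix containing every induced sample to limma's `normalizeBetweenArrays(N, method="cyclicloess")` to obtain n*. Replace the induced counts with b × 2^(n* − m), rescaled to their original totals and rounded.

Then test the DESeq2 interaction in `~ condition * exposure`. Exposure is an induction indicator if the corrected slope approaches one, and generations of induction if it is two.

Evidence for this procedure is limited. Light could also change most knockdown costs together, which alignment would erase, so measure individual strains' growth under both lamps.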